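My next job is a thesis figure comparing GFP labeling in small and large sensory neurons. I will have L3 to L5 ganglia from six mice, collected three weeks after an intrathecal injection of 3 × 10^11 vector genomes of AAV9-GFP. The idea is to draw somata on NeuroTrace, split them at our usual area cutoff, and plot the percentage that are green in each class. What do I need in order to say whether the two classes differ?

My outlines decide who gets counted. With this treatment in mice, some intensely green neurons have no NeuroTrace staining, so they would enter neither size class. I could inspect my outlines forever without noticing. Each bar may therefore be low, although the shortfall could be trivial.

I'll still draw on NeuroTrace. Then I'll take unsaturated images of the highest-expressing ganglia and look outside the outlines for green, unstained neurons with visible nuclei, sorting those by size too. For each class, I'll compare green/total with (green + extra)/(total + extra).

If my small-versus-large conclusion holds, the ordinary counts will do. If it shifts, I'll try the search on every sample and plot both versions, since this unvalidated correction recovers only green cells and could overshoot.

Some neurons also get replaced by satellite cell nodules after such doses, and no channel brings those back. I'll have hematoxylin and eosin sections scored blind for nodules and mononuclear infiltrates. If there are lesions, my axis will read "percentage of surviving neurons."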